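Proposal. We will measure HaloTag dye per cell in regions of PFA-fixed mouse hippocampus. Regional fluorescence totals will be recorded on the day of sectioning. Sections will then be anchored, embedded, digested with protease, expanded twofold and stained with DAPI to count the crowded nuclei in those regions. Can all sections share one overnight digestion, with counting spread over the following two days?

Review. This plan degrades the material that holds a quantitative label, which can let the label escape and depress later readings. A HaloTag dye is vulnerable because only protein connects it to the gel. When it must be measured after expansion, lightly anchored sections in a high-acrylamide, low-acrylate gel can reach twofold unsoftened, with three 1-hour water washes, although labs' results vary and one section should be checked first.

However, the bias requires that the dye be read after softening. Your totals will be recorded before embedding, and the expanded sample supplies only a count of nuclei, stained afterwards. Dye may well wash out, but that changes neither number.

Keep the schedule. Digest the sections together, expand and stain as usual, and divide each recorded total by its matching count.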